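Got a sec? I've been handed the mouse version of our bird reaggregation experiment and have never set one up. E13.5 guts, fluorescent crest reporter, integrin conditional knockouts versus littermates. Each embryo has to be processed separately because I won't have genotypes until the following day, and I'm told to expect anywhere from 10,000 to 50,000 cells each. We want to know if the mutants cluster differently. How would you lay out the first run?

I'd seed a fixed number of cells per well in round-bottom, ultra-low attachment 96-well plates. Your yields are too small for most shaker formats, and using each embryo's whole yield would confuse cell number with genotype.

1. Practise on a reporter-positive litter if you can, to check yield and survival.
2. Screen embryos for fluorescence, number them and save tissue for genotyping. Take the same gut region from each, ideally midgut, since mutants may colonise the hindgut poorly. If the reporter depends on Cre, check that the cross gives fluorescent controls.
3. Dissociate identically, starting with about 1 mg/ml collagenase/dispase plus DNase for 15 to 30 minutes at 37°C. Avoid harsh trypsin/EDTA, which strips cadherins.
4. Sort live, single, reporter-positive cells through a 100 µm nozzle into medium, recording each yield.
5. Seed 3,000 cells in 100 µl per well, so even the poorest embryo gives two or three wells. DMEM/F12 with N2 and B27 is a reasonable start. If survival needs GDNF, give every well the same dose. Fill the outer wells with PBS.
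6. Let the cells settle without spinning, and image at about 0, 2, 4 and 24 hours, then 48 if they look healthy. Measure cluster number, area, circularity and loose cells before you see the genotypes.
7. Check viability in one well per embryo, since dying cells can look like an adhesion defect. Fix the rest for Sox10 and HuC/D to compare composition and arrangement.

Round wells tend to produce one aggregate eventually, so differences may show mainly in early compaction or cell arrangement. If you need numbers and sizes comparable with the bird data, pool by genotype in a later run using same-day PCR, and rotate at the bird density.

Treat the embryo as your replicate, aiming for five or six per genotype across at least three litters. Keep leftover sorted cells to confirm the integrin is lost.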